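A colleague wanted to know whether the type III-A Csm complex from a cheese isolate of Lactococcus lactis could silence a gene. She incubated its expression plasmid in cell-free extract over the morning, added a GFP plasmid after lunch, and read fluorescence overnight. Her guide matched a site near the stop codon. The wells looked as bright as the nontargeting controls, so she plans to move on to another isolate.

Keep this isolate for now. Expressing the effector in advance strengthens repression by Cascade, but it can erase repression by an active Csm complex. Repeat the assay with every plasmid added at time zero. Because a late site can also hide activity, include several guides near the start of the transcript, with target flanks that cannot pair with the crRNA tag. Subtract the mix-only blank, then divide targeting by nontargeting fluorescence. Evidence for these defaults is narrow, so compare both schedules once a guide works. Another negative would still be inconclusive.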